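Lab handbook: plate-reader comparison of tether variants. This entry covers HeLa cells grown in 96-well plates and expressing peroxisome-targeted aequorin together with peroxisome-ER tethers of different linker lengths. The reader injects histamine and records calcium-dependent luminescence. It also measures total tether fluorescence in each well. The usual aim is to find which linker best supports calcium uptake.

1. Plate every variant and a non-bridging control under both ACBD5 and control siRNA. Variants that perform alike alongside native contacts may rescue their loss unequally.
2. Image sister wells for tether signal on peroxisomes and peroxisome distance from the nucleus. Linkers can alter both without changing well fluorescence.
3. Compare conditions matched on those measurements. This precaution is unproven, so inspect unmatched results too.
4. Test the variant-by-knockdown interaction across separate transfections, because sister wells are not independent.
5. Report a ranking of constructs, since luminescence cannot establish membrane spacing.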